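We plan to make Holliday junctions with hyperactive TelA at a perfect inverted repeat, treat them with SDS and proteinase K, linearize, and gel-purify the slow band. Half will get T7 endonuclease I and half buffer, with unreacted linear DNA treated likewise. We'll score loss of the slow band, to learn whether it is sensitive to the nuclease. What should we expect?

Bound protein is the usual worry with a slow band, but your proteinase step removes it.

You are also cutting a symmetric structure, which may encourage an enzyme to cut more strands than usual, though that cause is unproven. T7 endonuclease I turns these TelA junctions mainly into single arms, even in brief digests and sometimes despite an asymmetric centre. That misleads anyone who identifies a junction by its two-arm products.

Your score, however, doesn't depend on product size. Whether two strands are cut or four, the molecule leaves the slow position. Run the digest as planned, and expect the slow band to fade or vanish with nuclease and persist in buffer, while the linear DNA should remain intact.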